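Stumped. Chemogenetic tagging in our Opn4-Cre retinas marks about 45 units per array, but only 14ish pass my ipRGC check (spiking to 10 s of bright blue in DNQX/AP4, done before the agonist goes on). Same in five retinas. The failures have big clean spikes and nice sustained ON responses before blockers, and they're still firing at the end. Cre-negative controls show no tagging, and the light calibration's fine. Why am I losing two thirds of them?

Most likely they are real ipRGCs that your check misses. Opn4-Cre also labels the low-melanopsin types, including M4 to M6, whose sustained ON responses are largely synaptic. Their small intrinsic currents may boost synaptically driven firing without triggering spikes alone, so your test probably finds mostly M1 cells.

Add a second test before blockers. Interleave ten 10 s steps each of melanopsin-high and melanopsin-low spectra, with 80 s of darkness between steps. Match them for both cone opsins (easier in red-cone mice), and make both bright enough to saturate rods. Look for extra late or post-stimulus firing to the high spectrum without a matching increase at onset, where rods and cones dominate. Accept units passing either test, since the two can find largely separate cells. This may not work everywhere, so check that it picks out tagged units and largely fails in melanopsin knockouts.

I would also consider these causes:

1. The step or scoring window is too short. Try 60 s at 480 nm and around 10^14 to 10^15 photons/cm²/s, with three repeats five to ten minutes apart. Score against baseline, including 30 s after offset.
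2. The cells are light adapted or sitting below spike threshold in blockers. Allow 20 to 30 minutes of darkness before testing. If they are silent until the agonist arrives, raising potassium by 2 to 3 mM can reveal a weak response.
3. Some are tagged without being photosensitive, through network activation or Cre expression in cells with negligible melanopsin. Keep blockers on during tagging, and compare the reporter with amplified melanopsin staining and SMI-32 for M4 cells.

Before using another mouse, average the failures' existing responses, aligned to light onset. A late rise that outlasts the light supports a weak intrinsic response, although a flat average doesn't exclude it.

If both tests still show nothing, patch a few labeled cells to look for a small photocurrent. Until then, report them as tagged units without a detected intrinsic response.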